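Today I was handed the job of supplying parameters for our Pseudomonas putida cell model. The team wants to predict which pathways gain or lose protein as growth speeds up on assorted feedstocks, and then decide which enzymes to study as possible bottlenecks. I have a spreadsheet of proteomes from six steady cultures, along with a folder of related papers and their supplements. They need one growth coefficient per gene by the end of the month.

The bottleneck list will be only as good as these coefficients. Fitting the spreadsheet would be quick, but one study's errors and media can flip many slopes, and the model might then shrink a pathway that usually expands. Most of my effort should go into bringing in independent datasets.

I will start with the supplements and search for more, accepting wild-type, steady-state batch or continuous cultures with at least a twofold span of growth rates per dataset. I want dozens of conditions altogether. Ribosome profiling can go in if the modelers accept synthesis as a stand-in for abundance.

Everything needs the same reference genome and units. I will turn mass fractions into copy fractions by dividing by molecular weight and renormalizing. Within a dataset, a gene stays if it was seen in half the conditions or more. I will add a pseudocount around the lowest detected fraction, then rerun with zeros left out to see whether they drive anything.

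Next I fit ln(fraction) against growth rate, with three points at minimum, storing slope k and standard error SE. Each dataset gets its own fit. Otherwise, a laboratory with fast cultures and high readings for some protein would manufacture a slope.

The coefficient I hand over is Σ(k/SE²)/Σ(1/SE²), for genes appearing in most datasets. I must look for three-point fits that happen to line up and swallow the weight.

For checks, I will tabulate sign agreement and each dataset's pathway trends. Then I will rebuild everything from about 100 random condition subsets at each of several sizes, plotting the correlation between coefficient and pathway membership. If it is still strengthening at the end, I will warn that we probably understate that association. I cannot assume how this curve behaves in our organism.

My cutoffs are only defaults, so I will vary them. I must also tell the team that conflicting slopes may be real regulation, and that these averages should not be used to simulate one specific limitation.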